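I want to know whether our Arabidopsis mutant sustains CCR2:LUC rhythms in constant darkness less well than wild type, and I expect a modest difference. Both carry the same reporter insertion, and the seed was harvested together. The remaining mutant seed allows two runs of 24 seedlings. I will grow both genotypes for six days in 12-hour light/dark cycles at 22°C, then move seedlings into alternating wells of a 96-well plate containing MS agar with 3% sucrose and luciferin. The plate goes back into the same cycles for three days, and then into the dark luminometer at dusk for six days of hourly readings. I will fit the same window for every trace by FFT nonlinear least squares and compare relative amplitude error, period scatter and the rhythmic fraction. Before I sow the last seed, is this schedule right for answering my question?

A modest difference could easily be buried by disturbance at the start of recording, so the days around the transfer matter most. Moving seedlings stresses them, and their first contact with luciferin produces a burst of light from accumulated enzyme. Three cycles in the wells would seem a sensible way to let both effects pass, but limited experimental evidence points to a cost that I could not predict from the design. On 3% sucrose in 96-well plates, extra light/dark cycles tend to make the subsequent CCR2:LUC rhythm in darkness more damped and its period more variable. After three, roughly a quarter of normal seedlings can fail to give a fit. The cause is unknown, and seedling age may play a part.

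Those are the very measures on which I expect a modest difference. If wild type is already faltering, a slightly weaker mutant will be harder to distinguish, and I have no seed to replace lost traces.

I will finish entrainment on the growth plates, transfer late in the light period on day six, and start recording at that dusk. To allow for handling and the luciferin burst, I will leave the first day out of every fit, which still gives about five cycles. Wild-type damping and failed fits in the first run will show whether the baseline is sound before I sow the second.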